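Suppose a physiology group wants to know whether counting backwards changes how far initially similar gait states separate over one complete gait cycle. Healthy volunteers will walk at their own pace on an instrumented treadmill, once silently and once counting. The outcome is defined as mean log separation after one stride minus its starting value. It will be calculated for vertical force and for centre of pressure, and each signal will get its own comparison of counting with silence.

**1. When does a common interval mislead?**

It misleads when slopes are meant to describe each signal's rapid rise. That phase takes roughly 0.5–0.75 stride for vertical force, 1.5–2 for lateral centre of pressure and more for fore-aft, so the curves need plotting first.

**2. Does the position of the bend matter here?**

No. The group wants the total accumulated by a specified time, and makes no comparison between signals.

**3. What should the group calculate?**

It should calculate the one-stride difference for every signal, exactly as planned.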